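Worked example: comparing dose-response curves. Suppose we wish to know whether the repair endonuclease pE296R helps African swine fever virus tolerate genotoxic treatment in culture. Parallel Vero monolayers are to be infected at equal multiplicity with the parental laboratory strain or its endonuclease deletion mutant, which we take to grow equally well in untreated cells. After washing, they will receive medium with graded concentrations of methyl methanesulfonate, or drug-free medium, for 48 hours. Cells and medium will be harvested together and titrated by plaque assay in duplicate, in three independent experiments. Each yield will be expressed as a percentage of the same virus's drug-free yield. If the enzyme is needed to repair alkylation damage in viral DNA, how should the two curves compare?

Let's start with what a plaque counts: an infectious particle made in treated cells and able to grow in fresh ones. Methyl methanesulfonate can lower that count by damaging viral DNA, but also by harming the host cell or viral proteins. Both viruses share those other effects, and they grow equally without drug, so if the endonuclease contributed nothing, we would see two declining curves lying on top of each other.

Could something hide a real difference? At high doses, host toxicity could drive both yields down to the background of leftover inoculum, but washing and a graded series should leave us an informative middle range. Host repair enzymes could also substitute, although they are mainly nuclear while most viral DNA replication occurs in cytoplasmic factories. Full substitution would also contradict our premise that the viral enzyme is needed.

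Methylated bases are lost or excised to leave abasic sites, which this enzyme processes. We therefore expect both curves to start at 100%, with the mutant's falling sooner and lying below the parent's, giving a lower half-inhibitory concentration. The gap should be clearest at intermediate doses and may close where the cells themselves fail.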